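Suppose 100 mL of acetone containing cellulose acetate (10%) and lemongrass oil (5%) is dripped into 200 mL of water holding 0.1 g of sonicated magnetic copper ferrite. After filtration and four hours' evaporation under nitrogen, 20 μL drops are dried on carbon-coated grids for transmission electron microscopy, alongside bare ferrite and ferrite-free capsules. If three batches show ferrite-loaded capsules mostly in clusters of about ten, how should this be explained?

Magnetic attraction is tempting, but consider what the grid does first. Your recipe puts about 10 g of polymer into 200 to 300 mL. Unless filtration removes most of it, an undiluted 20 μL drop carries roughly 0.7 to 1 mg, far more than a monolayer needs. As it dries, the meniscus pulls capsules together, especially on poorly wetted carbon. Oil and residual acetone can soften the shells and make those contacts stick. That could easily give groups of ten in every batch.

Real aggregation is also possible, since you list no stabiliser and ferrite added through the water could bridge capsule surfaces. However, ferrite is only about 1% of the polymer mass, and magnetic attraction weakens steeply across polymer shells. Similar clusters in ferrite-free capsules would show that ferrite is unnecessary. Their absence would implicate ferrite, but it might still act by changing adhesion during drying.

I would treat drying as the leading explanation and would not report magnetic clustering in suspension from these images. Whether clusters already exist in the liquid needs a test. Compare loaded and ferrite-free capsules by light scattering or particle tracking, ideally with cryo-TEM. Real clusters of ten should measure roughly two to three capsule diameters or more, whereas drying clusters should dwindle on diluted, glow-discharged grids.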